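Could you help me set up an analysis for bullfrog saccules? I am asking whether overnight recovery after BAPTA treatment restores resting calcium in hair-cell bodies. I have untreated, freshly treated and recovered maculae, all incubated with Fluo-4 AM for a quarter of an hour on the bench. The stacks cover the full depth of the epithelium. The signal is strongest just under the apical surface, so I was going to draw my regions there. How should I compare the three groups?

That strong subapical signal is what concerns me. The zone is crowded with mitochondria and vesicles that seem to sequester AM-loaded dye, even during a short incubation at room temperature. It can stay bright with the tip links gone, so freshly treated cells could look almost normal and leave you no recovery to detect.

Use the lower half of each soma instead. Reslice along the cell's long axis, then plot intensity from bundle to base in several cells per group to see where the speckles end. Draw a box from the midpoint to just inside the basal pole, starting lower in all three groups if speckles intrude. Leave out extruding cells and those with splayed bundles, but keep cells that are merely dim. Divide each box's mean intensity by the matched untreated mean, and score bundles separately.

Breaking tip links roughly halves the basal signal in chick, and recovery would move the ratio back toward 1. Frog cells may differ, and trapping is only inferred, so let your own profiles confirm the boundary.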